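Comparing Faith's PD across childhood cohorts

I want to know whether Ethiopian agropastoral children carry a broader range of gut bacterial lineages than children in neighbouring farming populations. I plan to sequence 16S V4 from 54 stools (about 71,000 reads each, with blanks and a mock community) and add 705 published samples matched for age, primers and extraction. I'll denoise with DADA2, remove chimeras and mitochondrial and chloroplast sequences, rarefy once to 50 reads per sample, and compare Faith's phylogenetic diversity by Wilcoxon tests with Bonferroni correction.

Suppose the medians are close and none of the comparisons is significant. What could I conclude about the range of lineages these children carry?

Let's follow a lineage from the stool to the final number. It has to survive extraction and amplify with the V4 primers, and we lose some organisms at both steps. Matching methods makes those losses broadly similar across cohorts, although some study effects may remain. DADA2 and filtering then remove errors, organelles and a few very rare real sequences. With about 71,000 starting reads, we should still have a good picture of the community.

Then we keep 50 reads, discarding about 99.93% of that starting number. A lineage at 10% abundance almost always survives, but one at 1% appears only about 40% of the time, and one at 0.1% about 5% of the time. Faith's PD adds up the branches leading to whatever remains. A child carrying hundreds of variants can contribute at most 50 tips, and probably only a few dozen, so we mostly measure the dominant organisms and their evenness.

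Is that loss enough to hide the difference we care about? Suppose agropastoral children carry 30 extra lineages at 0.05% each. That could be a substantial addition to their tree, yet we would expect less than one read from all of them together. We might also worry about the luck of a single draw. At thousands of reads, that noise is usually small beside differences between children. At 50 it is considerable, but averaging repeated draws would only give us a steadier estimate of the same truncated tree.

So we could conclude only that no difference was detected among the dominant lineages, and the full ranges could still differ greatly. We should check whether 50 is a typo, then rerun at a depth chosen from rarefaction curves, probably 5,000 to 10,000 reads or more, dropping shallow samples. Close medians with narrow confidence intervals at that depth would support similar breadth.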